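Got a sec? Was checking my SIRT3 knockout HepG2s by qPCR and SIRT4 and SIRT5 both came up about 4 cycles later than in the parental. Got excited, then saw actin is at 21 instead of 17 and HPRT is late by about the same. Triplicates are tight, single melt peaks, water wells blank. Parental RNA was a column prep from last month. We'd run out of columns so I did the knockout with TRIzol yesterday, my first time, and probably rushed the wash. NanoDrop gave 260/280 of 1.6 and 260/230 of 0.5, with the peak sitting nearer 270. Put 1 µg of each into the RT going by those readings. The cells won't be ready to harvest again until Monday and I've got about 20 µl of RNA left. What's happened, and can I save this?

Your knockout RNA almost certainly has TRIzol carryover, and yes, you can probably save it. Phenol absorbs near 270 and inflates the concentration reading, so you added less than 1 µg, and residual phenol and guanidine may also have inhibited the RT. Everything shifted by four cycles, so there's no sign that SIRT4 or SIRT5 changed.

I'd keep 2 µl back and reprecipitate the rest today:

- Bring it to 100 µl with RNase-free water. Add 10 µl of 3 M sodium acetate at pH 5.2, 1 µl of glycogen (GlycoBlue makes the pellet easier to see) and 300 µl of ethanol.
- Leave it at −20 °C for an hour or overnight, then spin at 12,000 g or more for 20 to 30 minutes at 4 °C.
- Wash twice with 1 ml of 75% ethanol, spinning for five minutes each time. Remove the last drops, air-dry for five minutes and dissolve in 12 to 15 µl.
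- Look for a peak at 260, a 260/280 near 2.0 and a 260/230 above about 1.8. Expect a much lower concentration, and use a Qubit if you can. If the 270 peak persists, do a chloroform extraction and precipitate again.

Redo both RTs together with equal input, for which 200 to 500 ng is plenty. DNase-treat both RNAs and include no-RT controls, since water blanks won't reveal genomic DNA. Actin and HPRT should return to within about a cycle of the parental.

If they're still late, repeat the RT with a tenfold RNA dilution. A delay of much less than 3.3 cycles means inhibitor remains. Otherwise, check for degradation on a gel or TapeStation, as cleanup won't fix that.

Either way, harvest both lines side by side on Monday with one method, and build up to three independent harvests. The rescued sample gives you a first look, but different methods a month apart could mimic a small change.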